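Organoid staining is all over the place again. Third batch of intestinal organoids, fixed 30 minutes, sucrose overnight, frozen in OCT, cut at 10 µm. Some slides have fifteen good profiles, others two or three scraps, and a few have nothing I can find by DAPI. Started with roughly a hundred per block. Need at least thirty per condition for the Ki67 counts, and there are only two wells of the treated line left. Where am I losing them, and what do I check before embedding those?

My best bet is that most are still in the block or went out with the trimmings. A hundred organoids scattered through a few millimeters of OCT give very few profiles per section, and uneven settling would explain fifteen on one slide and none on another. Next likeliest is loss to plastic or aspiration, especially in sucrose, where they pellet poorly. Sections may also be washing off.

Before touching the treated wells, take a spare control well through the process, counting organoids after harvest, after sucrose and in the mold, and saving the supernatants. Falling counts locate a handling loss. Meanwhile, cut through an old block, checking a section every 50 µm by brightfield and noting the depth. Profiles in separate bands mean scattering, while profiles that vanish after staining mean poor adhesion. For that, use fresh charged slides and dry them for an hour.

For the treated line, coat tubes and wide-bore tips with 1% BSA. Release the organoids from the matrix in cold recovery solution, fix as before, and let them settle between washes. Resuspend them in 20 to 30 µl of warm 2% low-melting agarose and let them sink into a flat layer before it sets. Then put that plug through 30% sucrose overnight and freeze it flat on the mold floor, so there are no loose organoids to lose in the sucrose. A dab of tissue marking dye on the plug shows you when to stop trimming. Process one well first and keep the other in reserve, passaging it if the experiment allows.

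Collect every section through the layer and choose slides by brightfield before staining. Count thirty distinct organoids, using widely spaced sections and checking positions so you don't score one twice, and handle the controls identically. If the practice run still yields too few, stain for Ki67 as whole mounts and count from confocal stacks, which avoids sectioning losses altogether.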